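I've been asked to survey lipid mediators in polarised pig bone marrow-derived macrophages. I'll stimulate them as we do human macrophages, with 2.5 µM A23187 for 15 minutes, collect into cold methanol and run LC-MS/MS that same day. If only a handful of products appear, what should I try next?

Decay during storage would be the usual worry, but these samples won't be stored.

What bothers me is carrying a fixed input between cell types that may need very different amounts of prodding. In neuronal labelling, a genetic driver diluted for the hippocampus can leave Purkinje cells dark, probably because too little is present to switch their reporter on. My ionophore pulse might also fall short, and I'd wrongly call the pig cells poor producers.

That is only a suspicion in pigs. In the equivalent mouse cells, ionophore can be weak, and sterile-filtered Staphylococcus aureus-conditioned medium can give substantially more cyclooxygenase and lipoxygenase products, though not all labs concur. I'd therefore try ready-made medium at 1% for 3 hours, beside ionophore on the same preparation. I'd include matched vehicles and a cell-free blank, check viability, and switch if the medium induced a broader profile.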